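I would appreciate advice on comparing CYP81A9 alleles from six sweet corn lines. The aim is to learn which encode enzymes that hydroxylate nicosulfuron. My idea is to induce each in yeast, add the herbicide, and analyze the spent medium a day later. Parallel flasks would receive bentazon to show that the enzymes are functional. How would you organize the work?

Yeast carrying this maize enzyme can oxidize bentazon yet show no nicosulfuron product in the medium, even when their microsomes hydroxylate nicosulfuron. Your control flasks could thus look perfect while a working allele appears inactive. I would begin with microsomes.

Prepare them from the six strains, an empty-vector strain, and a strain carrying a CYP81A9 known to act on nicosulfuron. Each 100 µL reaction needs 250 µg microsomal protein and 200 µM nicosulfuron in 50 mM Tris-HCl, pH 7.5. Supply NADPH at 1 mM, leaving it out of a duplicate set. After 20 minutes at 28 °C, or up to 120 for faint signals, add one volume of acetonitrile:hydrochloric acid (99:1). Run 5 µL by positive-mode LC–MS, looking for product at m/z 427 and the parent compound at 411.

Read the known enzyme first. It must give clear product while the empty-vector and no-NADPH samples stay blank. If it does not, leave the negatives unassigned, retest them by feeding, and check substrate stability and cell extracts if that fails too. If it does, score the alleles from the microsomes and report blanks as below detection.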